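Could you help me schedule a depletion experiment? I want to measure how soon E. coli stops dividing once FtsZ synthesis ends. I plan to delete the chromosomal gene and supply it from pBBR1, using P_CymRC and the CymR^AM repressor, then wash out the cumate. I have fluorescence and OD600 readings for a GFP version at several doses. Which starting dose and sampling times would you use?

Fix the off state before scheduling anything, because continued FtsZ synthesis would distort your timing. On pBBR1, the S110G and A171V substitutions in CymR^AM raise uninduced expression and narrow the adjustable range, even in E. coli.

Restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized repressor gene. Repeat the titration from a few micromolar to 200 µM, including solvent alone. Choose the lowest dose supporting normal division, then set sampling times from a pilot washout followed by FtsZ western blots. If residual expression sustains division, try single-copy integration and retest.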